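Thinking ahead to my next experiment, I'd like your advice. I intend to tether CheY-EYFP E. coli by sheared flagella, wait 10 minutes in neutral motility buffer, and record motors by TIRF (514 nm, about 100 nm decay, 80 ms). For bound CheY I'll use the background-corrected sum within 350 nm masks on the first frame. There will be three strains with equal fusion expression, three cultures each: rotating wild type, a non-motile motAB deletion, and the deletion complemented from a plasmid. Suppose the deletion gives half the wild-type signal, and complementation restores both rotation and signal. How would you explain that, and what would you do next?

I'd read that as motors with working stators binding roughly twice as much CheY, most plausibly because torque makes the switch complex bind CheY-P more readily. Expression is equal, and the rescue ties the difference to motAB.

Could each EYFP simply be brighter in a working motor? It is pH-sensitive, and stators carry protons. But a tethered motor passes roughly ten thousand protons a second, which diffusion and cytoplasmic buffering disperse far too quickly to shift local pH appreciably. Any acidification would also dim EYFP, the opposite of your result. Cytoplasmic pH should be similar across strains in neutral buffer.

As for geometry, halving the signal in a 100 nm field would require the motors to sit about 70 nm farther from the glass, and all three strains use the same kind of tether. The rotor is anchored through the filament while the body turns around it, so the spot stays within your mask. Using the first frame also keeps bleaching small. I'm comfortable taking the intensity ratio as a ratio of bound molecules.

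What the deletion leaves open is whether binding responds to torque or just to the presence of stators, so I'd test that next. Complement with a non-conducting MotB variant such as D32N, checking with a tagged version that it reaches the motor, since such stators can dock poorly. If it docks and the signal stays low, presence alone isn't enough.

Then I'd vary the mechanics in wild-type cells. Stalling a tethered cell with an optical trap stops rotation while maintaining torque, so the signal should stay high if force is what counts. Motors with short, untethered stubs spin under very little load and should bind less, once you account for their height above the glass. Together, those results would make a good case that mechanical load regulates CheY binding.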